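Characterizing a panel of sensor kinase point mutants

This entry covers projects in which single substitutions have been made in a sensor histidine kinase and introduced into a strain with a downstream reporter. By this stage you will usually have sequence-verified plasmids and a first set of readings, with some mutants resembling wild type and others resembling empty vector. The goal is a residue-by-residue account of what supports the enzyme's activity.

Never call a residue unimportant from an uncalibrated reporter. Leftover activity in a badly damaged kinase can produce the entire response, and neither blots nor extra replicates will reveal that.

1. Read the reporter under kinase-favoring conditions with wild type and empty vector, which define its range. Check receptor abundance in defective mutants, since missing protein mimics lost activity.
2. Purify the variants, starting with those that looked normal, because their defects may be hidden. Include wild type and an alanine substitution of the phosphoaccepting histidine as positive and negative controls.
3. For kinases with their own receiver domain, make all these proteins with its acceptor aspartate changed to alanine. This stops phosphate from moving onward.
4. Run a wild-type time course with [γ-32P]ATP and select times in the linear range, because late endpoints also conceal slow enzymes.
5. Label equal amounts of each protein and separate by SDS-PAGE. Quantify by autoradiography, with Coomassie staining to correct for loading. Repeat at least three times to estimate uncertainty.
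6. Fit background-subtracted label per protein against time, then divide by the wild-type slope to obtain relative activity.
7. Set a cutoff outside the variation among wild-type preparations, so batch differences are not scored as defects. One half is an arbitrary starting value. Confidence intervals spanning it mean "unresolved."
8. Check weak variants by size-exclusion chromatography, since aggregation lowers activity. If one works in cells but seems dead in vitro, question the preparation or assay sensitivity.
9. Report both assays, because the call depends on the pair.

| Reporter | Autophosphorylation | Call |
|---|---|---|
| Defective, receptor present | Low or absent | Important |
| Normal | Low | Important, masked in cells |
| Normal | Normal | Unimportant under these conditions |
| Defective | Normal | Unresolved; examine phosphotransfer, phosphatase activity and localization |
| Normal | Not measured | Sufficient for reporter control; kinase contribution undetermined |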